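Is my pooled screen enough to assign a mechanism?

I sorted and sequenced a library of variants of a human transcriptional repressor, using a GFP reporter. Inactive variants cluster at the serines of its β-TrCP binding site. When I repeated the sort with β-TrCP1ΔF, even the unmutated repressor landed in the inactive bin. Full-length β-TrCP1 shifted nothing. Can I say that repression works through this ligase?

Not yet. Your substitutions break the site and ΔF plugs it, so both sorts show only that the site matters. Full-length receptor may never plug it for long.

Retest the unmutated repressor and a serine variant in cells lacking both β-TrCP genes, with and without receptor added back. Normalize to repressor-free cells of each genotype. Convergence on the variant's level, reversed by add-back, implicates the ligase, while a lasting gap suggests a ligase-independent contribution. Repression that withstands siRNA could just reflect leftover receptor. Published evidence is sparse and mixed, so check in your reporter line.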